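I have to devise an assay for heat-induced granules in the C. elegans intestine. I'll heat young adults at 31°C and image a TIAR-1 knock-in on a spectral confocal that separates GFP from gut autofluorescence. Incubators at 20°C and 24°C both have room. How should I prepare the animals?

Autofluorescent gut granules would be most people's concern, but the confocal deals with those.

What remains unspecified is life before the test, and cells can carry its effects forward. Pseudomonas briefly handled in buffered saline, for example, can plate poorly on rich agar with an antimicrobial that it normally resists, for unknown reasons. My incubator could similarly condition the response, leaving me to call a capable tissue unresponsive.

In the gonad core, growth at 24°C almost wipes out large heat-induced granules, although oocytes and heat-shock reporters still respond. That isn't established for intestine, so I'll compare siblings from both incubators in one pilot bath. My default will be the one that the core requires: fed at 20°C from hatching, heated for three hours, and imaged at once, with large core granules as the positive control.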